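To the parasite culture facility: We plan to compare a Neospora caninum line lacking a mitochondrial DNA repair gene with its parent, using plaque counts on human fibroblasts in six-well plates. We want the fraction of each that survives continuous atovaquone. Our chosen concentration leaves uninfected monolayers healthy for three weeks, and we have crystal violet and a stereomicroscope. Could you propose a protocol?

Reply: Drug damage to the host cells is the usual concern, but your three-week tolerance covers that. What needs thought is that you will judge an impaired line by a signal that takes time to build. Until it has built, a slow responder and a nonresponder look alike, so a schedule taken from vigorous cases counts both as failures. In horse blood, for instance, the light from stimulated neutrophils peaks much later than reported for several other mammals, for unknown reasons, and a borrowed recording window understates it.

Your signal is the plaque, which needs repeated rounds of growth. A routine fixation date could miss living parasites and make the mutant seem highly sensitive.

In Neospora this is only a suspicion, but Toxoplasma with defective mitochondrial DNA repair can survive continuous atovaquone while leaving no plaques at days 5–7. We would therefore add about 500 tachyzoites per well, allow invasion without drug, then add atovaquone and leave it on. Vehicle wells would go on separate plates, fixed while countable. On that date we would inspect spare treated plates at high magnification. Healthy vacuoles without clearing would mean waiting longer, with no shortening of exposure. We would provisionally fix both treated lines on day 12, moving that date if the spares still lack countable plaques.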